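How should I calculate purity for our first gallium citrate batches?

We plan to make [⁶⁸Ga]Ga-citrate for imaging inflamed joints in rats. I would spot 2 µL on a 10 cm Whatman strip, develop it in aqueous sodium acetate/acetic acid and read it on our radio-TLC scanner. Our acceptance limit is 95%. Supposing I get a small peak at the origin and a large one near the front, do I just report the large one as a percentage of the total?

Best answer: First find out where unreacted gallium goes on your strips. On Whatman paper in that buffer, free ⁶⁸Ga can form two peaks, one near the origin and one near the front with the citrate. Your calculation would count the second as product, so a batch below 95% could pass with a perfectly normal trace. Results differ between labs, which is why you need to test your own setup.

1. Spot generator eluate on one strip and product on another. Use the paper, buffer and 2 µL spotting technique you intend to use routinely.
2. Develop and scan both, and mark the region the product occupies.
3. Look at that region on the eluate scan. This is the comparison that decides things, because the eluate contains no product. If the region is empty, your paper method can stay.
4. If it holds any eluate activity, change to iTLC-SG, developed in 1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water. This gives a clean separation, with free gallium around Rf 0.1 and citrate around 0.9.
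5. Run eluate and product again on the new strips, and put the integration boundary between their peaks, at about Rf 0.5.
6. Calculate purity (%) = 100 × product counts / total strip counts.

To look for colloid as well, you can develop a second iTLC-SG strip in acid-citrate-dextrose solution A. Both free gallium and product move to the front there, so counts left at the origin suggest colloid, although this strip has not been shown to catch all of it.

Do the comparison before your first rat batch. With an empty product region on the eluate strip, apply your 95% limit to the paper result. Otherwise, apply it to the iTLC-SG result once both controls have separated.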